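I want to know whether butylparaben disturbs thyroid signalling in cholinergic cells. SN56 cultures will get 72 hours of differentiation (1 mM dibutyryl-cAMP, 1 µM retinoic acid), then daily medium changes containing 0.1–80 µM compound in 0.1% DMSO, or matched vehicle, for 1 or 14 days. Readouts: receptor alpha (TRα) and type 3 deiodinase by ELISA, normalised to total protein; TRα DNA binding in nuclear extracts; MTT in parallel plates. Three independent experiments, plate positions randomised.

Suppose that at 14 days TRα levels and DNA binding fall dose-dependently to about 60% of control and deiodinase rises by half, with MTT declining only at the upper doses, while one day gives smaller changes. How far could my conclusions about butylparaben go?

Let's list what differs between treated and control wells. Both get 0.1% DMSO, daily feeding and the same time in culture, so solvent effects should cancel at each time point. To escape that control, DMSO would have to interact strongly with butylparaben, which is unlikely at this low, constant concentration.

Cell health does differ at the upper doses. Normalising to protein corrects for having fewer cells, but not for survivors being stressed. Still, deiodinase rises while TRα falls, which argues against general protein loss, and we can rest our case on changes at doses where MTT holds steady.

We also shouldn't count DNA binding as a separate mechanism. With 60% of the receptor giving 60% of the binding, we have no evidence that each receptor works less well.

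We can conclude that butylparaben dose-dependently lowers TRα and its total DNA-binding activity and raises type 3 deiodinase in differentiated SN56 cells, more strongly with prolonged exposure. That supports disturbed thyroid signalling machinery, in a direction expected to weaken hormone action. We would need T3-responsive transcription to demonstrate that weakening, and we cannot yet claim direct receptor antagonism, that these changes cause the toxicity, or effects at human exposures.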